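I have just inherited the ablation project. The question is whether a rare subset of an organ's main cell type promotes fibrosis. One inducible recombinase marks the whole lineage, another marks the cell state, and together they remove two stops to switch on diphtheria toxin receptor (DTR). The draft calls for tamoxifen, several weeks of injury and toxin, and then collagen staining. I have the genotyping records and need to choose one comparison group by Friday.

My instinct is to drop the lineage driver and keep the subset knock-in matched. But what does each driver do alone? The subset driver leaves relatively few cells behind one stop. The lineage driver leaves most of the organ that way.

Stray killing should be roughly population size × fraction recombined × chance of lethal leak. I have no leak measurements, so population size decides it. Weeks of toxin could scar my experimental animals while sparing controls without the lineage driver, and I would blame the ablation.

So I will use littermates with the lineage driver and DTR only, on identical tamoxifen, toxin and injury schedules. Substituting vehicle for either drug would conceal the damage. I must report that the subset knock-in and its recombinase are unmatched.

The evidence for leak is slim, and a dark reporter cannot settle it. I will first give that genotype tamoxifen without injury, with and without toxin, and examine cell death and collagen. Then I will take the shortest effective course, or change systems if background rivals my expected effect.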